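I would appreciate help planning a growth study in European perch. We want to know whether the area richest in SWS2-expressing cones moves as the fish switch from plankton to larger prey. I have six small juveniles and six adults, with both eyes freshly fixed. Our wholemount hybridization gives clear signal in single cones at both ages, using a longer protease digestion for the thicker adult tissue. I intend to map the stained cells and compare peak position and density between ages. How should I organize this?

A quick map of stained cells could show a peak moving with age when processing had moved it. Hybridization appears to detach photoreceptors in patches, even where the remainder stain clearly, and your two digestions may do unequal damage. Neither more counting sites nor correcting for shrinkage replaces lost cones. Base the age comparison on unhybridized tissue.

1. Mark the orientation of every eye. Hybridize one per perch and reserve its partner as a plain fixed wholemount.

2. Establish identity at each age. Overlay signal and brightfield across all regions, recording which cone types label and the positive fraction in undamaged patches.

3. Lay the reserved retina photoreceptor side up. With an optical fractionator, tally single cones and double-cone pairs separately at about 200 systematic random sites. Aim for a coefficient of error under 0.1, and tighten the grid near peaks.

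4. Divide counts by frame area in mm². If SWS2 occupies virtually all singles and nothing else, single-cone density is your answer. For an opsin in one member of every double cone, you would count each pair once.

5. If only some singles express it, you could multiply their density by the positive fraction in the partner's corresponding region. This is unvalidated and assumes that the eyes mirror each other and that unstained cells lack expression.

6. Apply a Gaussian kernel matched to grid spacing, then compare peak heights and locations between ages.

7. Wherever the mosaic is square, check for roughly two pairs per single. The loss is not well documented across species, so calculate regional ratios of stained to morphological density for both ages. Ratios under one point to loss or staining failure, though shrinkage can conceal either. Examine troughs in brightfield before interpreting them.

If SWS2 marks a localized subset of otherwise indistinguishable singles, shape cannot stand in for the probe. Map the stain in several perch and describe its densities as likely underestimates, showing individual positions if the cells are very scarce.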